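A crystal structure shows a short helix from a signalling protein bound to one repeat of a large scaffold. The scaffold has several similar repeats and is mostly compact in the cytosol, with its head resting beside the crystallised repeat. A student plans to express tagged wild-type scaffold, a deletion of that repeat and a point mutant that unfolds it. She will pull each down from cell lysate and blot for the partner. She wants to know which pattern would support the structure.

The repeat being mutated adjoins the contact that holds the scaffold shut, so both mutations could change access to the other repeats.

**1. Which construct should recover the most partner?**

If other repeats could plausibly bind the helix, favour the mutants over wild-type. Below saturation, recovery roughly follows the sum, over all sites, of accessible fraction divided by dissociation constant. Predicting a loss assumes that one term disappears while the rest stay fixed. Here wild-type may bind weakly because its sites are masked, and a mutation can uncover more binding than it removes. Unfolding the repeat can do this too. Evidence for the effect is limited, so predict no particular fold change. Expect ordinary loss if the site is unique, and equal or lower recovery if the scaffold is already open.

**2. How should she find out where the helix binds?**

She should first delete the helix, or change its most buried hydrophobic residues to alanine, which tests its necessity without disturbing the scaffold. Next she should model it against each repeat in AlphaFold Multimer, joining the segments of any interrupted repeat. Good candidates have low interchain predicted aligned error and agreement among the five top models, provided a known binder and non-binder separate. She should then do pulldowns with short fragments, which escape masking, covering the known site, the candidates and a predicted non-binder. A multidomain fragment identifies only a region, and a dimerising fragment may recruit endogenous scaffold.

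**3. What could she conclude if the deletion bound more?**

She needs at least three experiments normalised to captured bait, with a tag-only control, since ratios to a near-background wild-type are unstable. A reproducible gain, together with binding by separate fragments, indicates additional sites and leaves the structure standing. The helix mutant should abolish that gain. Before claiming that the scaffold opened, she must test an independent activating mutation with and without the deletion.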